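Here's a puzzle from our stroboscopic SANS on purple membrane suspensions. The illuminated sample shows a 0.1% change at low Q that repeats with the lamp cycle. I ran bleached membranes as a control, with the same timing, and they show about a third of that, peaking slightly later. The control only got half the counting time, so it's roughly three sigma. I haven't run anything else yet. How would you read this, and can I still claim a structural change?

I'd read it as a possible photocycle signal on top of lamp heating or an instrumental background, and I wouldn't claim a structural change yet. A smaller, later response in the control is what heating would produce, and three sigma is too much to dismiss.

At similar count rates, the sample exceeds the control by roughly five sigma. However, bleached membranes absorb less light, so they underestimate the heating, and subtracting them won't remove it. The delay is suggestive, but probably poorly determined.

I'd do these next, in order:

- Fit both existing datasets for amplitude, phase and Q dependence. A faster component with its own Q shape would favor structure, whereas a scaled copy of the static curve suggests density or normalization changes.
- Run bleached membranes with an inert dye matched to the sample's absorbance, counting as long as for the sample. This is the decisive heating control.
- Cycle the lamp with its light blocked, keeping the same frames and beamstop. Any surviving signal points to electronics or frame timing. Some multiwire detectors have a frame-locked modulation that spreads from leaked beam into low Q and could be as large as your control's response. If you find one, subtract this run's time-dependent part from both datasets, and don't normalize frames by a beam spot.
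- Measure static curves a few degrees apart, then scale their difference to the measured temperature swing per cycle.

If heating dominates, add a heat filter and shorten the pulses. An excess that follows the M intermediate's absorbance near 410 nm would make a convincing structural case. Until then, report a light-synchronous scattering change that is larger in active membranes.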